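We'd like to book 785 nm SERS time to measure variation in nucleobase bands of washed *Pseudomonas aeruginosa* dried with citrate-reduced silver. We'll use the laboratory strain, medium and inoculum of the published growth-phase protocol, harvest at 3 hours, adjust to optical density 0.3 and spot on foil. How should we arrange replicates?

Unequal cell loading would be the usual concern, but you are matching densities. What catches my eye is that cells are damaged after being cleaned, which can expose compounds that washing never reached. To take over a spectrum, though, such a compound must be available in quantity at that harvest.

Drying probably frees pyocyanin in this way, and in your strain it dominates at about 6 hours, so replicates taken then would largely measure pigment variation. It is insignificant at 3 hours, and again at 24 despite blue-green broth.

Your harvest is at 3 hours, under the very conditions for which that timing holds. Assign the nucleobase bands as usual, and book three separate days, with a fresh culture and triplicate drops on each.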